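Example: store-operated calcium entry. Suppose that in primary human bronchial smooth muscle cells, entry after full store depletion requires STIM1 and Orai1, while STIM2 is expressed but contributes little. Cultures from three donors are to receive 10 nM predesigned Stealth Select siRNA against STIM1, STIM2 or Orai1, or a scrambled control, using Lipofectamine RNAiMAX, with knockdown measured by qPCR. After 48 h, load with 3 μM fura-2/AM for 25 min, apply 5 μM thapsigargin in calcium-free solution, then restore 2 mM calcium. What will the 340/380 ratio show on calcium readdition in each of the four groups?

Thapsigargin blocks the SERCA pump, so in calcium-free solution the stores leak empty and the 340/380 ratio rises transiently before returning towards baseline. STIM1 senses the depletion and opens Orai1. Restoring 2 mM calcium then gives a second rise that mainly reports store-operated entry. Given time for the first transient to finish, 5 μM thapsigargin is ample for full depletion.

One concern is cross-silencing, particularly between the related STIM1 and STIM2. To change the pattern, the STIM2 siRNA would have to remove a substantial fraction of STIM1. Efficient cleavage requires a close nucleotide match, however, and these paralogues differ enough for predesigned duplexes to distinguish them, while Orai1 is unrelated in sequence. Seed-mediated effects remain possible, but the modified Stealth chemistry and modest 10 nM dose limit them. Misattribution is therefore unlikely, and reading all three transcripts in the planned qPCR would reveal appreciable cross-silencing.

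A second concern is that protein can outlast its message, so qPCR at 48 hours may overstate the functional knockdown. Hiding the effect would require enough STIM1 or Orai1 to remain to support nearly normal entry. With effective transfection, this interval is usually sufficient for a clear reduction, so remaining protein is more likely to leave a residual response than to mask the result.

On calcium readdition, the scrambled control should show a rapid, large rise in the ratio to a sustained or slowly declining plateau, and the STIM2 group should look much the same, with at most a small reduction. The STIM1 and Orai1 groups should both show a markedly slower, smaller rise, probably without complete abolition, and their order will depend on knockdown efficiency. The earlier release transient should be broadly similar in all four groups.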